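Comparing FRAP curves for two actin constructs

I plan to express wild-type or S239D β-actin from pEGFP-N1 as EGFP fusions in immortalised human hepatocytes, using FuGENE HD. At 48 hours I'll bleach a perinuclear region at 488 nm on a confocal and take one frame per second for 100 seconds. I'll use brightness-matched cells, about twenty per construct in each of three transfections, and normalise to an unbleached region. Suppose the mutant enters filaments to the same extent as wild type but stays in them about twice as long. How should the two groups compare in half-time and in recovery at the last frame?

Your curves will combine two processes: free actin diffusing back within seconds, and bleached filament subunits being replaced more slowly. Equal incorporation gives the two constructs the same proportions of each, while doubled residence time halves the rate of the slow phase.

The tag deserves a thought, because pEGFP-N1 puts EGFP on actin's C-terminus, where it can reduce incorporation, and overexpression can disturb endogenous actin. To reverse your comparison, though, it would have to affect the constructs differently. They share the tag, you are matching brightness, and incorporation is equal by assumption. It may shrink the filament signal or shift absolute rates, but should not change the direction.

The free pool matters more for the size of the effect. If it supplies much of the perinuclear recovery, a single half-time for the whole curve will understate the difference, so fit the slow phase separately.

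You should expect S239D to have a longer half-time, about twice that of wild type for the filament phase, and lower recovery at 100 seconds. As a rough illustration, with half the signal in filaments and mean residence times of 50 and 100 seconds, slow-phase half-times would be 35 and 69 seconds, and final-frame recoveries about 93% and 82%. That gap will narrow if both turn over well within the recording. Both curves are heading for the same plateau, so the mutant's lower last point reflects unfinished recovery and should not be reported as a larger immobile fraction.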